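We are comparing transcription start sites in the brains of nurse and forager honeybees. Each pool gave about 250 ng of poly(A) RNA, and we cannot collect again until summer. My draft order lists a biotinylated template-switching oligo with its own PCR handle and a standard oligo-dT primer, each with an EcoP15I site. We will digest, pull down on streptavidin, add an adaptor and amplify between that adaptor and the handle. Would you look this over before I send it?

Change one item: have the oligo-dT made with 5′ biotin-TEG, and specify that same group on the switching oligo. A bare primer can give rise to inserts made of its own sequence, spending reads that should come from your bees. One unproven explanation is that the transcriptase runs off the end of a copied primer and jumps to the switching oligo. The product would have both biotin and the handle, so neither pull-down nor PCR would remove it.

Use each oligo at about 1.2 µM with at least 100 ng of RNA. After hydrolyzing the RNA, keep biotin-TEG on both primers for the roughly three cycles that make duplex cDNA, then continue as drafted.

Your beads will also collect tail-end fragments. That is acceptable because your final PCR requires a handle they lack, so keep that handle off the oligo-dT.

Support for this change is sparse, and the size of the gain is unknown. Sequence one pool shallowly first and, before any filtering, count the share of reads matching the primer or its reverse complement.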